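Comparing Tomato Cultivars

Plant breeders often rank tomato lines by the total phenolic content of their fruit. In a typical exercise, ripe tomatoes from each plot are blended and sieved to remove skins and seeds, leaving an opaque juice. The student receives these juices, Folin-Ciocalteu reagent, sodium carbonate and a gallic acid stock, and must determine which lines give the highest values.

A sample must be clear when it enters the spectrophotometer, but it need not be clear when it meets the reagent. Fine solids can retain reactive material even after sonication in ethanol, and leaving them in probably allows that material to form colour. Removing them beforehand may lower a Folin result by roughly a fifth to a third. Substituting high-speed centrifugation for filtration is no remedy, since the solids are still discarded. Because the loss differs among samples, it can reorder the cultivars.

Develop the colour first and remove the solids last:

1. Sonicate one volume of juice in four volumes of ethanol for 30 minutes.
2. Shake the extract back into suspension whenever you dilute or sample it.
3. Add Folin reagent and carbonate to the turbid aliquot, and allow the whole incubation. Start tubes at intervals so that all are read at the same age.
4. Pass the blue mixture through a 0.22 μm Nylon 66 filter and measure at 760 nm without delay.
5. Process standards and reagent blanks alike. For a calibration with slope m and intercept b, gallic acid equivalents equal F × (A − b)/m, where A is blank-corrected absorbance and F is the overall dilution.

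The size of the effect is not established for tomato. To find it, divide extracts of both thin and thick juices, clarify one half before reaction and the other afterwards, and express the shortfall as 100 × (1 − before/after). A straight calibration line cannot expose this loss, because standards contain no particles. Confirm also that filtering a reacted standard leaves its absorbance unchanged, that two dilutions give the same answer, and that a filtered sample without colour reagent contributes little background.

Prior clarification is acceptable where the shortfall is trivial or only dissolved compounds matter, and HPLC always requires it. Remember that Folin reagent detects ascorbate and other reductants, so a higher reading need not be wholly phenolic.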